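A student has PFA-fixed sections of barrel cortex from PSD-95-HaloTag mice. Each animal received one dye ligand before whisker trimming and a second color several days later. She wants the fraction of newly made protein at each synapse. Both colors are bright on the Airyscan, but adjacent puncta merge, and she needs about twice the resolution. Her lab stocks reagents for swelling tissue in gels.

**1. Each dye will be held in a gel only through its protein. What does that mean for her preparation?**

She should omit the customary softening. Protease or hot SDS can free protein or fragments that are not anchored, and the dye leaves with them despite its covalent bond to the tag. Intensities would then read low, by an amount that has not been established. Twofold expansion in the gel below needs neither treatment.

**2. How should she expand the sections, and in what liquid?**

She anchors them for 1 hour in PBS with 0.033 mg/ml acryloyl-X. Next she shakes them on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. After polymerizing in chambers for 1 hour at 37°C, she trims the gels and puts them straight into pure water for three 1-hour washes at room temperature. Lightly anchored, intact tissue only about doubles in this low-acrylate gel, so restraining it with PBS would waste resolution.

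**3. How does she get trustworthy numbers?**

Labs differ in their experience, and unsoftened brain can crack in water with other recipes. She therefore tries one section first, comparing landmark distances, damage and summed background-subtracted fluorescence in matched regions before and after. Dilution alone lowers dye concentration about eightfold.

She mounts each gel in a glass-bottom well under a coverslip pressed onto four dabs of silicone grease. If gels drift, she precoats wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo. She acquires Airyscan stacks with a 40×/1.2 water objective at about 57 × 57 × 230 nm, registers the channels, segments synapses and subtracts local background. Standards imaged at identical settings convert each color to concentration, and the new fraction is second dye / (first dye + second dye).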